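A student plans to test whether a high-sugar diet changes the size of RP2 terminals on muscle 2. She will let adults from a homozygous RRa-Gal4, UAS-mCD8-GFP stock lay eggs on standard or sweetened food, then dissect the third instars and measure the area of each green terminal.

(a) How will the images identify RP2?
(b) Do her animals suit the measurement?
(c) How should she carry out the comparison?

(a) The images arise when Gal4 switches on membrane-bound GFP, which outlines the axons and boutons of expressing neurons. With this driver, the green terminal on muscle 1 belongs to aCC, and the one on muscle 2 belongs to RP2.

(b) They do. RP2 tends to disappear from third instar preparations after an outcross, when a single driver-GFP chromosome remains and labels essentially only aCC. Here both parents come from the homozygous stock, so every larva has two copies. Whether the second copy helps through extra Gal4 or extra reporter is immaterial, because she has both and only needs to see the cell. Labeling varies between labs, so she should confirm green terminals on muscle 2 in her first fillets.

(c) She should rear both groups at 25°C and equal density, match them by developmental stage, and stain them together for GFP and HRP. She should then image the same segments at unchanged settings, measure terminal area blind to diet, and compare averages per larva. She can use the stock exactly as planned.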